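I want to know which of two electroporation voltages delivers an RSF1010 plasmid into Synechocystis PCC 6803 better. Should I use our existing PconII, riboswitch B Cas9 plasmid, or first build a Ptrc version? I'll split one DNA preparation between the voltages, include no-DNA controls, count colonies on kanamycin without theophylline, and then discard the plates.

Best answer. Spontaneous resistance might worry people, but your no-DNA plates will reveal it.

Your construct does resemble a known trap, in which expression is kept so low that the induced state can't do its job. PconII designs edit poorly, probably because they make too little Cas9 for about twenty chromosome copies. For editing, you'd want Ptrc with its 5′ UTR, constant region and riboswitch B, plus PnrsB driving LVA-tagged MazF for curing.

That shortfall only matters when the result depends on induced cutting, though. Your plasmid may well be a poor editor, but you're counting uninduced colonies, and any leak is common to both voltages. Use the plasmid you have, keep the DNA amount and recovery time equal, and compare counts across replicate pulses.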